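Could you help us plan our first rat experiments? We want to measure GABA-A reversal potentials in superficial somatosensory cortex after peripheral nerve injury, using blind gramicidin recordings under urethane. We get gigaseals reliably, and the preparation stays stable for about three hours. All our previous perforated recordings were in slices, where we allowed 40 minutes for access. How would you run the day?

Set a 10-minute timer at each gigaseal, and replace the pipette if series resistance still exceeds 100 MΩ when it rings. Pair this with 80 μg/mL gramicidin, mixed into 37 °C solution immediately beforehand. In living mouse cortex, usable patches open by then and slower ones reportedly never do, so allowing 40 minutes would lose half an hour per failure.

The evidence is thin, and rats may differ. Plot your initial resistance curves. If successes bunch near the limit, follow a few slow patches, extending it only if they deliver usable recordings.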